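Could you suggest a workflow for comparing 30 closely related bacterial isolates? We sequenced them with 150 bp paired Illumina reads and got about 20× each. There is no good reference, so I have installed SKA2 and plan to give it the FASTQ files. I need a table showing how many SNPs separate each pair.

A quick run on defaults would make your isolates look too alike. At 20×, real k-mers often miss the required count of 5, which can remove most SNPs from an alignment.

First run `ska cov` at your chosen k, including your lowest-depth samples. Examine the suggested cutoff and the dip between the error and genuine peaks, which is the more sensitive choice. Pass your chosen value, probably 3, to `ska build` as `--min-count`, then calculate distances. Recovery should approach nine SNPs in ten, though real datasets vary, so compare adjacent thresholds too.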